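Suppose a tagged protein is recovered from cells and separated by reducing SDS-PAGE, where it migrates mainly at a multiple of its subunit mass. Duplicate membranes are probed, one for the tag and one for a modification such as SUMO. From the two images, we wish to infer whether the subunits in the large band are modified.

Consider what produces each image. Roughly, signal is proportional to the protein on the membrane, times the fraction bearing the epitope, times the fraction of those epitopes that the antibody can reach.

Reading the large band directly assumes that the last factor is high. Yet an assembly that withstands SDS presumably retains structure, which can bring accessibility close to zero. Each epitope has its own accessibility, so a bright tag band cannot validate a blank modification blot.

We must therefore raise accessibility while retaining the modification. Because SUMO is covalently attached, it stays with its subunit when the assembly separates. Recover the protein with NEM, reserve a routinely prepared reference, and give equal portions prolonged incubation in reducing 2× SDS loading buffer, initially testing 5–60 minutes at 95°C. Select the gentlest condition under which monomer replaces nearly all the oligomer, then probe both preparations.

New SUMO signal coinciding with a tag band, about 15–20 kDa above the monomer per SUMO, supports masking. Evidence for the effect is limited and qualitative, so confirm specificity with a SUMO protease and do not infer a modified fraction.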